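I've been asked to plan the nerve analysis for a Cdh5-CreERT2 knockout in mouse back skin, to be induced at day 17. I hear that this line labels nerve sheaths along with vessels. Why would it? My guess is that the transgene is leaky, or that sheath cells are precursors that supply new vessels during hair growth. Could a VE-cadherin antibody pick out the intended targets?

Neither guess is the explanation. The driver recombines in perineurial cells because they express Cdh5 themselves, at a lower level than endothelium, and that much is established. They lack CD31 and don't contribute vessels during the hair cycle.

That disposes of my antibody idea, since VE-cadherin is the product of Cdh5. I should expect positive sheaths on almost every thick bundle, on many medium ones and on few thin ones. To recognize a vessel, I need CD31.

The sheath can also affect what I'm measuring. Removing Alk1 there with Krt19-CreERT lowers laminin and leaves labeled nerves thinner and more branched, with the branching possibly due to lost basement membrane. It isn't known whether deletion with our driver does the same.

So I'll describe any nerve phenotype as arising in Cdh5-expressing cells. Then I'll sort on the reporter and ask whether perineurial cells, or any labeled Schwann or mural cells, express and lose our gene. If none do, I'll call the phenotype endothelial. If any do, I'll start a cross to an endothelial driver verified to spare them.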